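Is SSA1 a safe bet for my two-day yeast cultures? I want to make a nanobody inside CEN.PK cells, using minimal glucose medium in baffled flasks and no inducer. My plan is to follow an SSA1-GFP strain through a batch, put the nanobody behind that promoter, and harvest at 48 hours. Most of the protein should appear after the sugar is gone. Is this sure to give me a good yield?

Run that time course in your exact production medium, measuring glucose and ethanol along with GFP. That step matters most. SSA1 is the right first choice, but it doesn't guarantee a good nanobody yield.

What you can count on is that SSA1-driven GFP rises after glucose depletion and peaks near 48 hours in CEN.PK shake flasks at 30°C. That is in yeast nitrogen base without amino acids, with 20 g/L glucose and 100 mM MES at pH 6.0, starting from an OD600 of 0.2. For your own flasks, I would do this:

1. Grow SSA1-GFP beside HXT7-GFP, ADH2-GFP and a strain without GFP, all from the same starting density.
2. Sample during glucose growth, around its end, and at 24 and 48 hours. Glucose disappearing and ethanol beginning to drop mark the diauxic shift.
3. Correct fluorescence for cell density and background, then compare the strains at your harvest time.
4. Look at the early samples as well. SSA1 gives some expression on glucose, so decide whether your cells can tolerate that.
5. Put the nanobody behind the best promoter and measure soluble product, since GFP rankings may not predict titre.

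Don't replace this with a quick screen on fresh ethanol. ADH2 shines there, yet manages only about a thirtieth as much in CEN.PK after the shift in minimal medium. You could be talked out of a good promoter by the wrong experiment. ADH2 earns its place if it is strong late in your own batch, or if keeping the gene off on glucose is worth more to you than yield.

Should you move to a 24-hour harvest, test both SSA1 and HXT7. HXT7 peaks around then, but modestly, so it won't necessarily win. For 48 hours, go ahead with SSA1 and confirm it with the nanobody.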